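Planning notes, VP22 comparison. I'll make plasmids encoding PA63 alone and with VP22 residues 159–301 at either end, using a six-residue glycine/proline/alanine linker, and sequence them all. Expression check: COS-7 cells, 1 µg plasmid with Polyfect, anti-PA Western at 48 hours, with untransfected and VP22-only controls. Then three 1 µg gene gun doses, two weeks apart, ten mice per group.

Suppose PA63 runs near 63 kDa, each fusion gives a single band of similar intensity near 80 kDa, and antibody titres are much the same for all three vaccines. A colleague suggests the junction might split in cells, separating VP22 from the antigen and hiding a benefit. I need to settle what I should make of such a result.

I first check the sizes. VP22 residues 159–301 plus the linker add 149 residues, roughly 16 kDa, so a band near 80 kDa fits an intact fusion.

Could the junction be splitting? Cleavage would release PA63, which my anti-PA antibody detects near 63 kDa. To hide a benefit, most of the fusion would probably have to split, yet I see a single full-length band of similar intensity in both orientations. Selective degradation of the released PA63 is a poor escape, since unfused PA63 accumulates well and plenty of fusion remains. Minor cleavage below detection would leave nearly all the protein joined.

COS-7 cells are not mouse skin, so processing could differ after gene gun delivery. But that would require extensive skin-specific cleavage of two different junctions, with a short linker that offers no obvious protease site. I have no evidence for that.

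I would conclude that the fusions are expressed intact in the cells tested, and that this VP22 fragment gives no detectable improvement in anti-PA titres at either end, at this dose and schedule. Junction splitting is an unlikely explanation and does not justify redesigning the linker. The result leaves T-cell responses and protection untested.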